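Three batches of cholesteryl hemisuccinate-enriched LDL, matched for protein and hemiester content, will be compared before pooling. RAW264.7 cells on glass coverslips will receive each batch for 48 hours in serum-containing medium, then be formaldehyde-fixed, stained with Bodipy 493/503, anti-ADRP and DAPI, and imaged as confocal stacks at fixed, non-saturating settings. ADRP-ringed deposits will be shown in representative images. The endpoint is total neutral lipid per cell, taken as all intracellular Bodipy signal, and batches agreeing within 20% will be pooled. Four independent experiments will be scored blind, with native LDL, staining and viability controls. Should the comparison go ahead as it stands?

The pooling decision depends on whether a batch that loads cells differently would give a correspondingly different Bodipy total. Cholesteryl hemisuccinate can disturb lysosomal lipid processing, so much of the accumulated material may sit in endolysosomes, outside ADRP-coated droplets. That would undermine an endpoint described as droplet storage. Here, however, the endpoint is all intracellular neutral lipid, and Bodipy partitions into hydrophobic cores in either compartment. ADRP only illustrates the deposits and does not gate the measurement, so lysosomal lipid is properly counted.

The dye does not report every lipid equally. Free cholesterol and membrane-embedded hemiester will contribute little compared with cholesteryl esters and triglyceride, and brightness can vary with packing. These preferences would matter when comparing chemically different particles or claiming absolute mass. The three batches are the same preparation, matched for protein and hemiester, so the weighting should be shared. Formaldehyde fixation preserves the deposits, and any loss during antibody permeabilisation applies across batches and would be evident in the staining controls if severe.

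A ceiling on the response could make unequal batches look alike. Detector saturation is excluded by the settings, and full stacks capture deposits as they grow or pile up. Receptor-mediated uptake can level off, but macrophages also take in LDL by fluid-phase routes and can keep expanding their stores. Moreover, with composition already matched, the relevant question is whether the batches behave alike under this 48-hour exposure. Equal potency at every dose is not being claimed.

Serum supplies some lipid of its own, and toxicity could leave an unrepresentative set of surviving cells. The native LDL control shows how far the enriched particles rise above ordinary loading, while the viability control would reveal a damaging batch. Blind scoring over four independent experiments is reasonable for a 20% tolerance.

The comparison should go ahead as it stands, with batches that meet the criterion pooled. Confidence is high that the measurement suits this purpose.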